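Picture a loose protein chain whose positive end folds back towards its negative end. Raise the ammonium acetate used to spray it into a mass spectrometer, and the chain spreads out, because the crowd of ions screens the attraction. Something included merely to carry the sample has, through sheer abundance, changed its behaviour.

Take that thought to a plate reader.

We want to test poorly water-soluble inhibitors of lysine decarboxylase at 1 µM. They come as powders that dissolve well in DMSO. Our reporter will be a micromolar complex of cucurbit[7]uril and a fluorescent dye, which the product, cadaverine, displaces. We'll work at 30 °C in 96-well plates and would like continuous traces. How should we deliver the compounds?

Whatever carries them could easily be far more concentrated than the reporter, and a delicate association can be upset by a multitude of weak encounters. The solvent stands where the salt stood, and dye and host are the two ends of the chain, though the danger now is competition for a cavity. Our usable signal could shrink until strong and weak inhibitors looked the same.

For this host, treat that as a suspicion. For the smaller cucurbit[6]uril with the dye DSMI, it is established: DMSO competes with the dye, about 0.056% halves the signal, and a routine 0.5% largely erases it, even with matched controls. That reporter needs about 0.005% or less.

So titrate DMSO against our complex and against dye alone, with and without saturating cadaverine, and set our own limit. If it is similar, make 20 mM stocks, which deliver 1 µM at 0.005%. For compounds that won't dissolve that far, react without reporter and dilute aliquots to the limit, checking that cadaverine remains detectable.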